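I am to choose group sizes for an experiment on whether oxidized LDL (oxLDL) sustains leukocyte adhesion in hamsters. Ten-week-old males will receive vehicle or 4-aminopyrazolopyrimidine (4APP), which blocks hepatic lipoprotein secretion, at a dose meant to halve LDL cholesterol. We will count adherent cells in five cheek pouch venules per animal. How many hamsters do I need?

My effect size would rest on a change in all LDL, although the hypothesis concerns only its modified part. Halving a pool halves that part only if the composition holds steady, which a living animal doesn't guarantee. If the remaining particles become more oxidized, I will overestimate the contrast in exposure, order too few hamsters and misread a null result.

In wild-type mice, brief 4APP dosing can halve LDL while oxidation per unit nearly doubles, apparently leaving total oxLDL unchanged. The cause is unknown, so for hamsters this is only a suspicion, but no group size rescues a comparison between equal exposures.

I'll run a pilot first, collecting plasma into EDTA and antioxidants and assaying equal volumes for oxidized phospholipid, with the E06 antibody, and for the particle protein apoB. I'll base the power calculation on the fall in oxLDL per mL. If none exceeds assay and vehicle variation, I'll postpone the order until we can reduce oxidation too.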